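Swap two charged amino acids in an adrenaline receptor and you have a mutant described as uncoupled from signalling. Yet cells making plenty of it still give more than half the normal calcium response, probably because amplification lets a little working receptor go a long way.

A light-controlled RNA editor can similarly work in darkness. Illumination governs only its delivery to the target, while its plentiful enzyme stays active throughout. In both cases, the label promises a zero that the system does not supply.

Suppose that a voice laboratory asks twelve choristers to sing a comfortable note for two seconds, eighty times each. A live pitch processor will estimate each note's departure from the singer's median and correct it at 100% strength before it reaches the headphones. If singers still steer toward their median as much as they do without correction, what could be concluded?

"Full correction" is the label here, and the singer's ear is the sensitive detector. Any surviving pitch error could guide steering, making an auditory skill look like muscle memory.

Speech research gives grounds for suspicion. The program Audapter can rescale variation in formants, the resonances that distinguish vowels. It enlarges that variation accurately, but limited evidence indicates that its nominal clamp leaves about half, probably because processing errors are comparable to the small deviations being removed. A pitch processor may do better or worse.

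The laboratory should record microphone and headphone signals and measure both with independent software. Dividing mean heard distance from the median by mean sung distance gives the fraction remaining, which should be near 1 with correction off. Settings should be chosen from that fraction. Until heard error is shown to be negligible from early in the note, unchanged steering means only that the measured reduction had no detectable effect.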